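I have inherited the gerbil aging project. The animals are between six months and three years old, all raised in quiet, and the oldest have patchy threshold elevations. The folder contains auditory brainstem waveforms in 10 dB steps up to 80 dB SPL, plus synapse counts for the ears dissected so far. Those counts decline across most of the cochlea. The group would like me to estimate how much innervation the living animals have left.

If I simply grabbed the big, clean 80 dB peaks, I might produce needlessly poor estimates and blame the recordings. A loud tone is supposed to sidestep outer hair cell damage. Yet in mice with widespread synapse loss, wave 1 amplitude at 60 dB SPL is the better predictor even when thresholds differ. It also beats growth slopes and roughly equals the best envelope following response. Recruitment of distant cochlear regions by loud tones could be one reason, though that is unsettled.

The support comes from a single mouse strain, so for gerbils I have a first candidate to test, and I cannot borrow any coefficients.

I'll start by checking that the oldest animals have a measurable wave 1 at 60, requesting more averages where they don't. Then I'll fit count = b0 + b1 × amplitude at matching frequencies, separately for 60, 70, and 80. Repeated ten-fold cross-validation will keep each gerbil's data together, with the level chosen inside the training folds. Before estimating anything for living animals, I want a root-mean-square error clearly below what guessing the mean gives.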